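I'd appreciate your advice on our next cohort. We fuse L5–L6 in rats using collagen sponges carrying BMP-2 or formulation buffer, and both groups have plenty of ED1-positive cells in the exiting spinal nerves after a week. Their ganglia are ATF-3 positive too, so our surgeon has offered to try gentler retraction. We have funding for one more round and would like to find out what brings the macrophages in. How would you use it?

Keep the retraction unchanged for now, and spend the money on rats that have the same operation with nothing implanted. Even a sponge holding only buffer can draw macrophages into nerves and ganglia it probably isn't touching. Your ATF-3 signal doesn't prove the retractor responsible, as surgery by itself can produce that much signal with fewer macrophages.

Run the new group beside both sponge groups, with naive tissue for reference. Harvest at about 1, 3 and 7 days, scoring ATF-3 in ganglia and ED1-positive cells per area in both nerves and ganglia.

Subtract naive from surgery-only values to get the operation's share, surgery-only from buffer-sponge values to get the implant's, and buffer-sponge from BMP-2 values to get the drug's. Matching early ATF-3 with extra day 7 macrophages in buffer-sponge rats would implicate the implant, meaning collagen and buffer together.

The effect has not been widely characterized, so see how large it is in your hands. Also track pain behavior and inflammatory transcripts before trying to eliminate these cells, which may be doing repair work.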